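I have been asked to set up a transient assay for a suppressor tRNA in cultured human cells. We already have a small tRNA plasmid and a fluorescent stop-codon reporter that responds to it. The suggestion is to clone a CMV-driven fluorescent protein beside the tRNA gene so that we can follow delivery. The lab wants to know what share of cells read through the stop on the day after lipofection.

My first decision is where the marker goes. Although the tRNA uses Pol III, a strong Pol II cassette on the same molecule can shrink the responding population severalfold, potentially below 2% by 20 hours. I could easily miss that, because marker uptake and the brightness of the remaining responders can both look healthy. Reversing the insert is unlikely to help.

I will therefore co-transfect the marker on its own plasmid and inspect the tRNA backbone for other Pol II units, including mammalian resistance genes.

My pilot will compare tRNA alone, the proposed combination and the two-plasmid mixture at equal copy numbers, topped up with promoterless DNA. Marker alone will give me background, and a combination with an inactive cassette will separate size from activity. At 12 hours and at our endpoint, I will score responders as a percentage of all live cells and record brightness separately.

The evidence is narrow and the mechanism unproven, so I also need this pilot to confirm that separate plasmids preserve readthrough.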